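In human internal coding exons, comparing splicing-motif coverage with the flanking introns identifies real exons better than exonic coverage alone. On average, real exons have more enhancer motifs and fewer silencer motifs than pseudo-exons (intronic stretches with plausible but apparently unused splice sites). Their flanks show the reverse, and exon-only scoring discards this information. Splicing may respond to the contrast itself, or the score may simply pool two useful measurements.

Use the combined hexamer lists (ESEcomb for enhancers, ESScomb for silencers), which outperform their components and SR-protein binding matrices. For each list:

1. Require exons of at least 46 nucleotides and introns of at least 126.
2. Take the sense-strand exon, minus 3 nucleotides at each end.
3. Take 100 intronic nucleotides per side, skipping the 20 before the exon and the 6 after it.
4. Calculate the fraction of positions covered by motifs in the exon, De, and pooled flanks, Di.
5. Score (De − Di) / max(De, Di), assigning zero if both are zero.

Enhancer scores above +0.136 or silencer scores below −0.216 favor a real exon. On balanced sets, each score is about 70% accurate, a gain of roughly ten points for silencers and a few for enhancers. Expect many false positives genome-wide, where pseudo-exons dominate.

These figures apply to mostly ancient exons with fixed splice sites, against repeat-free pseudo-exons. Young exons outside Alu elements (common primate repeats) show weaker contrast, so a weak score does not exclude splicing. Antisense Alu pseudo-exons of 80 nucleotides or more pass the silencer cutoff on average, though real Alu exons show stronger contrast still. Comparing long antisense Alu candidates with those pseudo-exons is workable, but its accuracy isn't established.

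Exon-only scoring loses nothing when ranking variants or reporter inserts that share identical flanks, because the contrast puts them in the same order. Whether the gain extends to other species, noncoding exons or further motif lists isn't established, so check before relying on it there.

To check, collect known exons and pseudo-exons from your system, matched for splice-site strength, length and repeat class. On held-out data, compare the area under the ROC curve for De alone, Di alone, the contrast, and a logistic regression on De and Di. If flanks add nothing, keep exon-only scoring. Otherwise, use the best score, with cutoffs refitted by cross-validation.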